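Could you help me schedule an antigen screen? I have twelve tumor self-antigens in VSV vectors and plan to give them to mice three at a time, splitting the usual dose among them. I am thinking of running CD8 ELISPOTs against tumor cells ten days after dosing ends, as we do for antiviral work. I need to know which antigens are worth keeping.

Book the deciding harvest for about 30 days after dosing ends. Anti-tumor responses can develop over weeks, so a split dose can read negative on day 10 and positive later.

That pattern is known for VSV-IFNβ carrying Lcn2 in C57BL/6 mice, against liver tumor cells. For another vector or model, first compare peptide and tumor-cell responses on both days, using one candidate alone at its pooled dose beside a matched irrelevant vector.

Keep candidates that beat same-day vector controls, and give every negative a solo run at full dose before crossing it off.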